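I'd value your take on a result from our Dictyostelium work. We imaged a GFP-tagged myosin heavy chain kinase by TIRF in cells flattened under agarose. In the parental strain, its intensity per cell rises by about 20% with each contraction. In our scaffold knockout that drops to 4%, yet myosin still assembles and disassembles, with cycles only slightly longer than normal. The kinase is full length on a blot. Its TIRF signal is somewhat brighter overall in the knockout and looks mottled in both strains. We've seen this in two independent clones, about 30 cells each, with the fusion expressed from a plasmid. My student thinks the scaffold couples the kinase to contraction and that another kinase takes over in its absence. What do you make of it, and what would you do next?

I'd hold off on the second kinase. Nearly normal myosin cycling may mean this one still works and your measurement misses it. Given the brighter TIRF signal, it may already sit at the cortex in the knockout and shift toward myosin with each contraction, so local gains and losses cancel in the whole-cell average. Patches pulsing out of step would also flatten that average.

I'd proceed in this order:

1. Reanalyze existing movies in boxes about 1 µm wide, placed on contraction sites without using the kinase channel, ideally from myosin. Compare these with their surroundings and the whole cell. Patches that brighten as their surroundings dim, with a nearly flat total, would suggest redistribution. Normal local amplitudes with scattered timing and no dimming would suggest the scaffold coordinates recruitment. Static bright spots may be aggregates.

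2. Plot absolute and percentage changes against baseline brightness, and compare cells matched for expression by widefield fluorescence. Excess fusion dilutes the percentage change, although modest overexpression alone is unlikely to explain a fivefold drop. If expression differs, sort dim cells or tag the endogenous gene.

3. Coexpress a soluble red protein. Contraction can press the cell closer to the glass and brighten TIRF without recruitment. If red also rises 20%, the strains may differ in mechanics or adhesion.

If the local, corrected response is still lost, rescue it by restoring the scaffold. That would support your student's coupling idea. Then delete the kinase in both backgrounds. A strong defect in the scaffold knockout would show that it still works there, while little effect, despite a clear defect in the parent, would justify testing the other heavy chain kinases.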